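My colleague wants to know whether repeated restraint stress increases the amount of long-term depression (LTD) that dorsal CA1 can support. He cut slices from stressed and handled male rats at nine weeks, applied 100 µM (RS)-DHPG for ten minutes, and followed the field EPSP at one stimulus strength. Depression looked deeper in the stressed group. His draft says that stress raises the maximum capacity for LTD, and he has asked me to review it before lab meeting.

The draft's claim needs much higher concentrations. Although 100 µM nearly saturates receptor assays, it induces only around half of maximal LTD in adult rat CA1. The dorsal EC50 is near 120 µM, so he is working on the steep part of the curve. Stress could deepen LTD there simply by increasing sensitivity to DHPG. Doubling the dose would not locate the plateau either. I recommend the following.

1. Treat separate slices from both groups with vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM for ten minutes. This is the change that matters most. If he can manage only one concentration, it should be about 1 mM.

2. Budget about 3.7 mg per 20 mL at 1 mM. Dissolve it freshly in saline and check the pH, since a 10 mM stock in water would dilute the saline by 10%.

3. Cut every brain the same way and keep only the first four or so complete dorsal slices, because origin and cutting method influence LTD.

4. Record input/output curves at one to ten times threshold, before treatment and 40 minutes after washout. Fit a line to EPSP slope against fibre volley amplitude, which accounts for altered recruitment. Calculate LTD (%) = 100 × (1 − gradient after / gradient before).

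5. Fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration, leaving h free. Test the maxima and EC50 values separately with extra sum-of-squares F tests.

6. Accept a maximum only when 1 and 3 mM give similar LTD and the plateau is well constrained. The guide values come from sparse evidence, and stress may move them. Any other readout, such as EPSP-to-spike potentiation, needs its own curve.

7. Confirm that volleys remain stable and that mGlu1 and mGlu5 antagonists together prevent the depression, because selectivity at millimolar doses is unestablished.

Until then, the draft should describe only LTD at 100 µM.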